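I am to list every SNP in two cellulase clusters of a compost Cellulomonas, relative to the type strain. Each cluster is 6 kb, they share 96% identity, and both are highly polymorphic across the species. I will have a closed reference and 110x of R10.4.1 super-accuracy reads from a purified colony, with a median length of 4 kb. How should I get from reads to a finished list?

Too little coverage would be the usual fear, but 110x is ample. What gives me pause is having to sort reads between two similar templates when neither quite describes my sample. The sample's own differences can tip a read towards the wrong template. Enough strays turn a clear allele into a split vote, which a haploid caller may pass over without comment.

Here each cellulase cluster can donate strays to the other. If I simply took Clair3's output, my list could be too short, and I would describe altered stretches as conserved. An even swap wouldn't show in coverage. Nor would agreement among callers mean much, because most share the weakness.

So I must treat uncalled stretches as unresolved until I have evidence specific to each copy. I'll find the repeat boundaries by aligning the reference to itself with `nucmer --maxmatch --nosimplify`, then compare base counts across both clusters with single-copy noise. Alongside Clair3 I'll run Medaka with the matching model, although its advantage here rests on little evidence.

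Next I'll select reads reaching well into unique sequence, preferably at both ends. With a 4 kb median, I need to count how many actually do. Their pileups should be unmixed, and if they aren't I'll consider an extra copy or contamination. The final list will come from comparing each cluster's anchored consensus with the reference, with any unsupported stretch marked unresolved.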